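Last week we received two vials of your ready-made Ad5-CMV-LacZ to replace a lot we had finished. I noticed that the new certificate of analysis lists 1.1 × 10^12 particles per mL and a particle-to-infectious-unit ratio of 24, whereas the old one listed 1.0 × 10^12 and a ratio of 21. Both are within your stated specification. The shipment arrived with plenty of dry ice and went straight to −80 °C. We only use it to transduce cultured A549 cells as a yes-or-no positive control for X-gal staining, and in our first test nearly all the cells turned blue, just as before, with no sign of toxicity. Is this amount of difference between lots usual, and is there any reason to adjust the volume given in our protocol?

Yes, that amount of difference is usual, and there is no reason to change the volume in your protocol.

Dividing the particle count by the ratio gives about 4.6 × 10^10 infectious units per mL for the new lot and 4.8 × 10^10 for the old. The slightly higher particle count and slightly higher ratio almost cancel, leaving a difference of about 4%. That is well within the normal variation of an infectivity assay, so the two lots are effectively the same strength.

Your own test is the most useful confirmation. Nearly all the A549 cells turned blue without toxicity, which is exactly what a yes-or-no positive control needs to do. The shipping and storage you describe were also right, so no further titration or comparison is needed.

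If you haven't already, divide the working vial into single-use aliquots at its next thaw and keep them at −80 °C, as repeated freezing and thawing can cost more activity than this difference between lots. Record the new lot number and carry on as before.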